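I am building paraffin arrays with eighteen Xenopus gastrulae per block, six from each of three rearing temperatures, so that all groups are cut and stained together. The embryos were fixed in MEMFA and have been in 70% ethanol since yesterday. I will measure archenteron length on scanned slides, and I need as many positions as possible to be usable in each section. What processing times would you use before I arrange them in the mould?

Give every group **12–16 hours in pure xylene**, after an hour each in absolute ethanol and absolute isopropanol. Follow with one hour in paraffin at 65°C, then arrange and embed them.

A quick clearing looks safer because xylene is known for making tissue brittle. Yet yolk-laden embryos reportedly cut better after a full night, perhaps because alcohol leaves yolk slowly and otherwise blocks the wax. The gain has not been quantified, so make a practice array from spares and check that the yolk stays seated at each position.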